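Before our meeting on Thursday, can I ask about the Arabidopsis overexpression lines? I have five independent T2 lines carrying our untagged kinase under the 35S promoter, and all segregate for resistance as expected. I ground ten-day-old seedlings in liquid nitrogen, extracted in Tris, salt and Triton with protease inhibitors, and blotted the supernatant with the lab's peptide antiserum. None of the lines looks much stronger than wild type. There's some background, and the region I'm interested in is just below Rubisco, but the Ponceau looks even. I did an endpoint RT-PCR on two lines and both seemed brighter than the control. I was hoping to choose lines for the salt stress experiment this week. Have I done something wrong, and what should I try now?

Nothing you describe sounds wrong. My best bet is that the blot is missing the kinase, so choose lines by RT-qPCR this week, testing all five against wild type with a reference such as PP2A.

For the protein, check these in order:

1. The antiserum may be detecting background. Test recombinant kinase or transiently expressing N. benthamiana, plus a knockout if available.
2. Rubisco may mask the band. Use roots, and run a 10% gel further.
3. The kinase may be in the pellet. Compare your supernatant with powder extracted directly in hot SDS buffer.

If detection works but levels remain unchanged despite high RNA, suspect turnover and try 50 µM MG132 for six hours.

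Take the best three lines into a pilot salt experiment, genotyping the segregating seedlings, and confirm with homozygous T3s.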